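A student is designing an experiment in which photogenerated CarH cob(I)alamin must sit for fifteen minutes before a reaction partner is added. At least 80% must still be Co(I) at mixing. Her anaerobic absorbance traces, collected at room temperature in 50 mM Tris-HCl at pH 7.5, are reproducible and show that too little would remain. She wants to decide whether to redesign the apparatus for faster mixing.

**1. Do her traces show that she needs a new apparatus?**

They do not, because they describe CarH only in Tris. Its Co(I) decays to Co(II) more slowly in phosphate, and reproducibility in one buffer cannot establish a limit set by the protein or by trace oxygen.

**2. What should she measure first?**

She should exchange the protein thoroughly into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5. She should run Tris in parallel, matching pH, ionic strength, temperature, degassing and illumination. After confirming that 475 nm absorbance grows as 388 nm absorbance falls, she can fit exponential traces to A(t) = A∞ + ΔA·exp(−kt).

**3. How does she then decide?**

The surviving fraction is exp(−kt). Keeping 80% for fifteen minutes requires k below about 0.015 per minute, or a half-life of at least 47 minutes. If the phosphate sample meets this requirement, she can keep her apparatus and work in phosphate. No established factor converts Tris rates into phosphate rates, so she must use her measured value.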